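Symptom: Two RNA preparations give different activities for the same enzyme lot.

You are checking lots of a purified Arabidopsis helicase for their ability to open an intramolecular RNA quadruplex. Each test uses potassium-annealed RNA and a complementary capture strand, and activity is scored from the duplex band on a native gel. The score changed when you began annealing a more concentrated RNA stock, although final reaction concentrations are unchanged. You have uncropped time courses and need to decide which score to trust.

Likely cause: Concentrated annealing favours intermolecular quadruplexes. They yield the same duplex as the intramolecular fold, so an enzyme lot can score well without opening the intended substrate at all. Subtracting the enzyme-free blank will not correct this.

Check: Look above the duplex for a band that occurs without protein and diminishes after annealing in lithium. Locate the other bands with folded RNA and a duplex marker.

Remedy: Rescore both preparations. Express each RNA species as a share of its entire lane, and plot every share over time. Use the intramolecular share, m, to calculate the new score, 1 − m(t)/m(0). Accept it as enzyme activity only if replicates show a greater loss than with capture strand alone.

Interpretation: When the upper band drains into duplex and m is unchanged, there is no detectable intramolecular unfolding. Try a less stable, two-tetrad RNA before rejecting the lot. It is not established how widely helicases discriminate between the two forms, so check which band yours consumes.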